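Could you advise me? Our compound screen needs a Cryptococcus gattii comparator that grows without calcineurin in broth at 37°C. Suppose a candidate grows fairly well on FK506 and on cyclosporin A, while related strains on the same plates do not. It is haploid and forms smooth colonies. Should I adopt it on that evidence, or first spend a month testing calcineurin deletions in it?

Most people would ask whether the drugs have gone off, but the inhibited relatives answer that.

What concerns me is that your two tests have a requirement in common. When such a requirement fails, you get matching answers that are both wrong. Two different antibodies can miss a repeat protein in mouse sections although extracts contain it, possibly because its shape hides it from both.

Your inhibitors likewise both need access to their target. They use separate binding proteins, yet can both leave calcineurin active in a tolerant strain. You could end up with a supposedly independent comparator that needs the enzyme, and discard good compounds for inhibiting it.

Spend the month, and expect deletion to do more harm than the drugs. Compare two independent catalytic-subunit mutants with their parent at 24°C and 37°C. Don't stop at plates, since a mutant that persists on agar may be badly impaired in broth. Run triplicate shaken cultures for up to 96 hours, and adopt the strain only if its mutants grow well there.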